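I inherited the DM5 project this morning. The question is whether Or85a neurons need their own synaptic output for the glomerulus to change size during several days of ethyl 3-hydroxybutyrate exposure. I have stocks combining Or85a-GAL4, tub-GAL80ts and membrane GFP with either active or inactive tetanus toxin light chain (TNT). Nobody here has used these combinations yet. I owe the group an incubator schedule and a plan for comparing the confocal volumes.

My first impulse is to put new adults at 30°C for ten days to be sure of silencing. But I will be drawing volumes around GFP-labeled axons, and TNT can damage those axons even when it comes on only in adults. Young flies are more vulnerable, and more heat means more toxin. Injury could hide growth, and I would wrongly conclude that growth needs output. Inactive TNT would not warn me, since it neither silences nor injures. So the shift is really a dose, and I want the smallest that works.

1. I will rear at 17°C and leave the adults there for about eight days after eclosion. The wait makes them less vulnerable, so it stays even if I am short of time.
2. I will then move them to 27.5°C for about four days, give odor or air during those days, and dissect around day 12. Any extension would need validating.
3. Inactive-TNT flies will follow the identical calendar.
4. Since these stocks are untested, I will first pilot a few ages, temperatures and durations, scoring coded stacks for beading, fragmentation and axon loss before I measure any volume. Damage means going older, cooler or shorter.
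5. Gentle induction might leave some transmission, so I will image projection neuron odor responses and adopt the mildest condition that blocks output.
6. For the odor effect, I will divide each volume by the median of air-exposed flies of the same genotype. For silencing alone, I will compare raw volumes, because that division erases baseline differences.

The age and temperature rest on practical experience with one neuron class, and they reduce damage without guaranteeing its absence. I should also tell the group that this design misses plasticity confined to the first adult days, and that TNT can block neuropeptide release as well as acetylcholine release.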